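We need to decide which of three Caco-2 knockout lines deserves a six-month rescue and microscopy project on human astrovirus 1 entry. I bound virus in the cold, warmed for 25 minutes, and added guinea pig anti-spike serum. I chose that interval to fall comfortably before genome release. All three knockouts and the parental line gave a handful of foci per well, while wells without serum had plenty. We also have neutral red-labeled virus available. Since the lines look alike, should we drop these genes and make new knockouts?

Keep the lines for now. With so few parental foci, even a substantial delay would be invisible. Although uptake comes before uncoating, half-escape from polyclonal serum can take about two hours for this virus, compared with well under one for genome release. Finding the right interval matters most.

1. Settle on one serum lot, dilution, exposure time and temperature. Recalibrate whenever one changes.
2. Add serum to parental cells before any warming. You should see almost no foci. If many survive, check the serum's potency and your temperature control.
3. Warm parental cells for 0, 30, 60, 120, 180 and 240 minutes before adding serum, with matched serum-free wells. Go longer if counts have not leveled off. If half has already escaped at 30 minutes, repeat with 5, 10 and 20 minutes.
4. Calculate f as foci with serum divided by foci without. Using the times t1 and t2 that flank 0.5, the half-time is t1 + (t2 − t1) × (0.5 − f1)/(f2 − f1). If calibration is impossible, start with two hours, but that estimate comes from limited evidence, so check that parental f is near one half.
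5. Retest all four lines at that interval with identical serum treatment, dividing each by its own serum-free count. A reproducibly lower fraction marks a candidate.
6. Collect full curves for the candidates and divide each half-time by the parental value.
7. Measure the same ratio by neutral red photoinactivation. Similar fold delays in both assays support a real entry defect, even when the absolute times disagree.

Do not subtract one assay's half-time from the other's to estimate time spent in endosomes. If the microscopy needs a true internalization time, inactivate surface virus by a chemical or biochemical treatment that uses no antibody.

Commit the six months to the line with the clearest delay in both assays.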